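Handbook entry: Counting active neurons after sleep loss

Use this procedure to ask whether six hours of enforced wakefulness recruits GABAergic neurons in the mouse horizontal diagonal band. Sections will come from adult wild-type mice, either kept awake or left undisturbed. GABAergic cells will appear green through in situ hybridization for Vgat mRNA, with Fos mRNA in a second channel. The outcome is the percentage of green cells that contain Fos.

1. Note what makes the cells green, because that determines what the count means. Trouble arises with Vgat-IRES-Cre reporter crosses, which can also mark most cholinergic neurons here, on evidence limited to a ZsGreen reporter. Projects with that driver use adult virus and, since results differ between labs, check with ChAT staining. These wild-type mice carry neither Cre nor a reporter, so developmental Cre activity, reporter leak and sporadic recombination are all impossible. The probe shows Vgat transcript present at collection.

2. Collect both groups at the same time of day, because Fos expression varies over the daily cycle.

3. Hybridize sections from both groups together and image them with identical settings, so that batch differences do not resemble a sleep effect.

4. Outline the green cells on coded images before opening the Fos channel, which keeps selection independent of the outcome.

5. Divide double-positive cells by all green cells for each mouse, since the animal is the experimental unit. Compare the groups and report the result as the percentage of GABAergic neurons expressing Fos.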